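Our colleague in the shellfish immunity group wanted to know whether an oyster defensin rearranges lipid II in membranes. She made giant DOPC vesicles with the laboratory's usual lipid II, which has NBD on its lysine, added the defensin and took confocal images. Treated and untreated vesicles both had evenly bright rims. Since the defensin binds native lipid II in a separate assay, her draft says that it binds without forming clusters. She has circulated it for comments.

The images cannot yet support that sentence. Nothing shows that this defensin ignores the pentapeptide in a membrane, and that is where the dye sits. If the stem is involved, the label could prevent binding or later assembly, giving exactly these even rims. More replicates with the same probe would not resolve the doubt.

The most useful change is to move NBD to the far tip of the undecaprenyl chain, leaving the whole headgroup native. She should phosphorylate omega-azido undecaprenol, then build azido-lipid II using MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. Coupling takes 0.1 mM azido-lipid II, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol, left overnight at room temperature away from light. The probe is then purified on DEAE cellulose and measured by phosphate assay.

She can electroform DOPC with about 0.4 mol% probe in 300 mM sucrose and transfer the vesicles into defensin in 300 mM glucose on BSA-coated slides. Both probes should be imaged at 488 nm against untreated controls. She should also compare binding to each with binding to native lipid II, remembering that a probe can bind yet fail to support assembly.

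The other essential is a test without dye. Atomic force microscopy of supported bilayers, with 1 mol% native lipid II and with none, would serve. This matters because the case for moving the label rests on qualitative evidence from a single ligand, and a tail dye might hinder one that grips the tail.

Any claim about the oyster's defences also needs 1:1 DOPC/DOPG membranes, with and without 1 mM calcium, since pure DOPC can mislead. She should titrate to see whether assembly starts near the minimum inhibitory concentration. Even clear patches would not by themselves establish defensin oligomers or explain killing.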